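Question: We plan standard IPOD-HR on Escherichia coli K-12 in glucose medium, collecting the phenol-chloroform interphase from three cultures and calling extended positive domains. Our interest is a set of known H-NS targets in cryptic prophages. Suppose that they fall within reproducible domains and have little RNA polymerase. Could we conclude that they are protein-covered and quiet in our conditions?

Best answer: You're judging occupancy from one recovered fraction, which can mislead when a class of target ends up in another. Surveys of deer hides, for instance, miss a parasitic worm whose nodules stay on the carcass.

For that to hurt you, the complexes you care about would have to be depleted from the interphase. This happens in Vibrio cholerae, where AT-rich acquired regions overlapping H-NS sites often score negative, probably by partitioning elsewhere. There one must call both signs and verify the troughs before polymerase subtraction.

But you're studying H-NS targets in E. coli with the standard protocol, where those domains are known to score positive. The layer you collect contains what you want. Run the conventional caller as planned, and if the result is as you describe, report those regions as protein-occupied and transcriptionally quiet, consistent with H-NS silencing.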